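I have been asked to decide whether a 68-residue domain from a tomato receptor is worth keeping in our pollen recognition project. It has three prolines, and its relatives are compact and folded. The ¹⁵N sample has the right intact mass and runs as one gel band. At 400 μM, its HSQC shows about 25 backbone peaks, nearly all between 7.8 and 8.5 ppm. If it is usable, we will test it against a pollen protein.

A spectrum like this arises either from a disordered chain or from folded molecules sticking together. Rigid residues broaden roughly in proportion to particle mass, leaving only floppy parts visible. Neither our gel nor our mass would normally reveal that.

I should see 68 − 3 − 1 = 64 peaks, so I won't discard anything yet. I'll dilute to 20 μM and add CHAPS stepwise to about 10 mM at fixed pH and temperature. I'll acquire much longer, count total and dispersed peaks at low contours, and keep the mildest condition approaching 64. Many new dispersed peaks would mean the domain probably folds. Support for this recipe is slim, so I'll also check particle size by light scattering. A nearly full, sharp set that stays clustered would favor disorder.

CHAPS might hide binding, so I'll label the pollen protein and add a slight excess of unlabeled domain without detergent, watching for fading as well as shifts. Aggregates can stick nonspecifically, so I'll need a nonbinding control domain and affinities for receptor constructs with and without ours.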